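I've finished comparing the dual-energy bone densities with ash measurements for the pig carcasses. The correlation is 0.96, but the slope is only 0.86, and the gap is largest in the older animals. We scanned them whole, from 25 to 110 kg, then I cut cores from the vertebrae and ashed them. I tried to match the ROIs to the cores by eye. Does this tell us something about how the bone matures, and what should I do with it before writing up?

Probably not, or at least not yet. Your older pigs are also your bigger pigs, and extra tissue increases beam hardening and scatter, which can make CT underestimate mineral. Assuming you plotted CT against ash, that is my best bet for the shortfall. A correlation of 0.96 over a wide range can easily coexist with such a bias.

I would work through it in this order:

1. Test size directly. Scan the same hydroxyapatite standards, or one spare vertebra, in water containers matching your smallest, middle and largest carcasses, using the original protocol. If readings fall by a similar amount, you have both the explanation and an independent correction. If you used Siemens LiverVNC, check its default iodine beam hardening correction too. It overcorrects calcium for size, and in sequential 80/140 kV scans of large bodies could account for a gap like yours. Reprocess with it off, using a calcium ratio and calibration measured at each size.
2. Check marrow fat, which rises with age and lowers apparent mineral if the algorithm assumes a fixed marrow composition. If you kept neighbouring vertebrae, scan young and old ones in the same small bath, then core, measure fat and ash them. A gap that persists and tracks fat calls for a decomposition that includes it.
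3. Tighten the ROI matching. Mismatch mostly adds scatter, but becomes a bias if cores caught dense bone that the ROIs avoided. Rescan the cored vertebrae, if available, and register the holes to the original images. Otherwise, shift each ROI by a millimetre or two to see how much it matters.
4. Check the reference. Both measures should be mass per total core volume, and incomplete ashing of denser cores inflates the ash weight. Reheat a few at about 600 °C to constant mass.

For the paper, report slope and intercept with confidence intervals, using Deming regression since both methods have error, and allow for multiple cores per pig. Plot percentage difference against body diameter too. A constant percentage points to a calibration factor, whose absolute gap would naturally be largest in the densest bones.

If further scanning is impossible, this is still a useful validation study. Report the underestimate and state that age and size could not be separated.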